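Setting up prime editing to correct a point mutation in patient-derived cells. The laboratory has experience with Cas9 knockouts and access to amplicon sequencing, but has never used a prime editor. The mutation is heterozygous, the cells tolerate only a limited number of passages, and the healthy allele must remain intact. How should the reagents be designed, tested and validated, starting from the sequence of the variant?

I would screen a small pegRNA panel in an easy cell line, then deliver the best design to early-passage patient cells with PEmax mRNA. First sequence both alleles around the variant, noting linked heterozygous SNPs. Also check whether a base editor could correct it without bystander changes, since that may be simpler.

Choose two or three spacers that nick just upstream of the mutation on the PAM strand, ideally within 10 bases. Favor those whose seed or PAM matches only the mutant allele. Try primer binding sites of 10 and 13 nucleotides and templates extending about 7 to 15 beyond the edit, using PRIDICT or DeepPrime to shortlist around a dozen. Avoid C as the first base of the extension. Encode the exact wild-type sequence, so that copying onto the healthy allele changes nothing. Extra silent edits can improve efficiency, but sacrifice that protection.

Screen these as epegRNA plasmids in HEK293T carrying an integrated copy of the mutant region, and sequence at 72 hours. Meanwhile, bank the patient cells and optimize electroporation with GFP mRNA. Take the best three designs forward, because HEK293T's weak mismatch repair flatters efficiency.

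Start with about 1 µg of editor mRNA and 90 pmol of chemically modified pegRNA per 20 µL electroporation. Omit the second nick initially, since it raises indels. If editing is low, add MLH1dn mRNA or try PE7 with standard pegRNAs. If you still need a nick, try PE3b guides, which limit indels by nicking mostly after correction. Search NAG as well as NGG PAMs, since the weaker NAG sometimes suffices, and keep a guide only if it beats the pegRNA alone. Be careful, though, because a guide matching the wild-type sequence also nicks the healthy allele, so pair it with a mutant-specific pegRNA.

Untreated cells should give about 50% wild-type reads, so 65% means roughly 30% correction. Count indels and scaffold insertions too. Loss of the mutant allele can masquerade as correction, so confirm that flanking SNPs remain heterozygous and copy number is normal. Clone only if the passage budget allows, and otherwise use the pool. Finish with the top predicted off-target sites and a functional assay against mock-treated cells, plus a karyotype for any clones.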